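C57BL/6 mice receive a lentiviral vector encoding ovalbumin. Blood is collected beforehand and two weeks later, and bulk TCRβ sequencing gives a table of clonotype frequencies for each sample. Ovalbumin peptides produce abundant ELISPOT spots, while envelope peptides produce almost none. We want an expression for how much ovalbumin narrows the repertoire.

Diversity, D = exp(−Σ p ln p), depends on clonotype frequencies p regardless of specificity. Each mouse's L = log10(D_after/D_before) therefore mixes ovalbumin's effect with everything else the injection does. ELISPOT cannot remove that remainder, because it tests only chosen peptides, and vector alone can give L near −1.

The remainder must therefore be measured. Sequence matched empty-vector mice at equal depth and calculate mean L(vaccine) − mean L(empty). Only this excess supports an ovalbumin effect. Even when it is near zero, V/J usage and the share held by clonotypes above 1% may distinguish the groups.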